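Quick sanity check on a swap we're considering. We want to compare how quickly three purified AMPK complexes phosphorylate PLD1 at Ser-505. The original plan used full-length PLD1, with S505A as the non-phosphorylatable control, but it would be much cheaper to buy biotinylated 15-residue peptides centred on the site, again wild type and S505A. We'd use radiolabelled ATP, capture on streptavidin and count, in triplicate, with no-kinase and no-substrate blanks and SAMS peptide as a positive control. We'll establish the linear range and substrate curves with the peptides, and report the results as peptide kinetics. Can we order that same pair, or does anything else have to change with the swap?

Cutting PLD1 down to fifteen residues removes its folding and any distant docking contacts, so the three complexes could rank differently on the peptide than on the protein. You are reporting peptide kinetics, though, which already limits the claim appropriately. The main local features that AMPK recognises, hydrophobic residues around minus five and plus four and basic residues just upstream, fit within a centred peptide of that length.

The alanine substitution still does its job. Neighbouring serines or threonines might become more accessible in a short peptide, but they are present in both versions, so S505A will reveal appreciable labelling away from the site. Radiolabelled ATP also lets AMPK phosphorylate itself, but the kinase should wash away, and your no-substrate blank measures whatever sticks. The no-kinase blank covers retained free ATP. Biotin sits at one end, several residues from the target, and is the same for all three complexes. Since capture follows the reaction, the surface cannot restrict the kinase's access.

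Streptavidin does, however, decide what gets counted. It retains only biotinylated material, so ordinary SAMS, which is usually collected on phosphocellulose through its positive charge, would look inactive however good the enzyme was. It also binds phosphorylated and unphosphorylated peptide alike, and has a finite capacity. At the top of a substrate curve, unreacted peptide could fill the sites and reduce the fraction of product recovered, imitating enzyme saturation. A linear time course would not expose that, because the same fraction would be lost at every time point. Whether it happens depends on your format, since high-capacity membranes hold far more than coated wells.

So yes, order the same wild-type and S505A pair, and keep the blanks and replication as planned. Make sure the SAMS you use is biotinylated too, and compare the peptide in your most concentrated aliquot with the stated binding capacity. If it is comfortably below, carry on unchanged, and if it is close or above, capture a smaller aliquot and scale the counts accordingly.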